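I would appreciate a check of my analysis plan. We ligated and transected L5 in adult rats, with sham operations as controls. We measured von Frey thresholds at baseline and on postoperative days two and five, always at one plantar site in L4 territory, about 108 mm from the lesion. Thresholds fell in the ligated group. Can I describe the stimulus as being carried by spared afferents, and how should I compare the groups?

Yes, that description is sound. It becomes doubtful from about three weeks after surgery, when L5 axons that have grown around the ligature may be reaching the paw. Your last measurement was on day five. Even at 4 mm/day, axons would have covered only 20 mm of the 108 mm path. You need no tracing or second transection to exclude them.

Go ahead with the usual analysis. Plot each rat's thresholds over time, then fit a repeated-measures or mixed model with surgery, day and their interaction, treating the rat as the experimental unit. A log scale is often suitable for von Frey forces. Report how the change from baseline differs between ligated and sham animals, with confidence intervals.

In the methods, give the test site and postoperative days. In the results, say that the hypersensitivity was evoked through spared afferents. That statement identifies the fibers carrying the stimulus from the skin, and it leaves open whether spontaneous firing in injured L5 neurons helps to sensitize the spinal cord.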